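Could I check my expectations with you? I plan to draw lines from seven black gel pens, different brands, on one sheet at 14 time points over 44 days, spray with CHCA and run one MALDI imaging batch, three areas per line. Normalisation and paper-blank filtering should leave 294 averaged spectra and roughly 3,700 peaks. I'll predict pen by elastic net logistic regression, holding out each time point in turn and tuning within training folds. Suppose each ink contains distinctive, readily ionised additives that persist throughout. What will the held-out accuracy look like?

The 294 spectra comprise 42 per pen. Holding out one time point leaves 273 for training and 21 for testing, with all three areas from each line kept together. The model therefore has to recognise a new line of a different age, having seen 13 lines from each pen.

With roughly 3,700 peaks, fitting noise is a reasonable concern. It would matter if chance differences were comparable to the real differences between inks. Here, each ink has distinctive, readily ionised additives that persist, so several strong peaks should be present in one pen and weak or absent in the others. A noise peak is very unlikely to match that consistency over 13 lines. The elastic net will favour the consistent markers, and tuning within the training folds keeps the held-out lines from influencing that choice. Any noise that was fitted would tend to lower held-out accuracy.

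A batch artefact could inflate accuracy only if it tracked pen identity, for example if each pen occupied its own region of an unevenly sprayed sheet. Even then, it would have to rival the chemical differences. Matrix variation mostly changes intensities, and it is unlikely to manufacture or erase brand-specific additive patterns after normalisation and blank filtering. Ageing is similarly limited as a source of error, because the markers persist and most held-out ages lie between training ages.

Held-out accuracy should be at or very near 100%, against a chance level of about 14%. Any rare errors would most likely come from a faint line, a poorly coated area or the freshest time point. That performance would reflect real discrimination of these seven pens on this paper over 44 days, while performance on other papers or instrument sessions would be a separate question.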